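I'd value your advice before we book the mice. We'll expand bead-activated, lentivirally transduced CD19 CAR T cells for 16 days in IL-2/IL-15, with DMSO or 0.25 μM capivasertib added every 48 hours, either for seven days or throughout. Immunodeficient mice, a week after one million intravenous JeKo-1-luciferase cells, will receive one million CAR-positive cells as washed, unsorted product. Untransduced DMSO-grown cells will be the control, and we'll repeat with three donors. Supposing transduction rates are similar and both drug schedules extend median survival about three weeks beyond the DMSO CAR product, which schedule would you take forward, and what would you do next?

I'd take the seven-day schedule forward. It gives the same survival benefit with less drug and handling, and leaves nine drug-free days before harvest, which simplifies the question of residual compound. I'd only favour continuous exposure if it gave clearly better yield or persistence.

Could capivasertib be making the cells kill without the CAR, given that your untransduced control only sees DMSO? It would have to generate enough CAR-independent activity to hold back an established lymphoma for three extra weeks. That seems unlikely. AKT inhibition tends to restrain effector differentiation and preserve memory-like cells, the drug is washed away, and all CAR groups receive similar numbers of untransduced bystanders. Better expansion and persistence of the CAR T cells is the natural reading, so I'd book the mice as planned.

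Next, I'd follow CAR T numbers in blood, marrow and spleen alongside bioluminescence, compare CCR7, CD62L and exhaustion markers, and rechallenge any long-term survivors. Then I'd run the seven-day process at manufacturing scale with patient-derived T cells, where poor starting fitness makes the benefit most valuable.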